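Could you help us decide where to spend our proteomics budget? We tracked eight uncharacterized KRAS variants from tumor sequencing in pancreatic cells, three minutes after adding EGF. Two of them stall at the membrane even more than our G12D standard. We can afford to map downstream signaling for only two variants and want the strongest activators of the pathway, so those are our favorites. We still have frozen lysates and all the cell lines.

Stalls like these appear whenever KRAS attaches to a slow partner, on either side of the pathway. With EGF present, upstream SOS1 is trapped roughly twice as much as downstream BRAF. An inactive variant that fails to release SOS1 can therefore beat G12D, as probably happens with S17N. Your favorites could be of that kind.

I would proceed in this order.

1. Measure GTP loading by pull-down for all eight at three minutes. This matters most for your choice.
2. Track SOS1 and BRAF at that time, and compare their zone size distributions with each variant's. Use receptor-inhibited wild-type as the low-trapping reference.
3. Image the leading candidates with each partner in two colors, comparing area-normalized pair distances against an inert membrane protein.
4. Fund variants with high loading and BRAF association. Set aside those with low loading and SOS1 association.

The evidence for this mechanism is correlative, and other groups' findings vary. See whether SOS1 knockdown reduces the stalling in your pancreatic cells before you report it as the explanation.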